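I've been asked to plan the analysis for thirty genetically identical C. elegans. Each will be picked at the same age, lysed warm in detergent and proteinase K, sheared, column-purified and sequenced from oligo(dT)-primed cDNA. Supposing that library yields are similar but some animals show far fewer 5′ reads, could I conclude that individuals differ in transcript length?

What bothers me is that the samples spend time warm before anything has reliably inactivated them. Whatever can still react will turn starting material into products, which I would then attribute to the specimen. I remember that the polymerase Dpo4 stays active during a cleanup incubation and builds duplexes from spare primers, so the cleanup itself creates the contaminant.

My lysis could similarly create short transcripts, probably through the worms' own nucleases. Copying from the tail would miss everything beyond a break, and unequal damage would look like individuality. I couldn't draw the conclusion.

Nor would good RNA recovery help my case. This digestion degrades RNA while sparing yield, even when shearing and purification follow, whereas milling intact worms gives about the same amount essentially undamaged. I'll ask for immediate bead milling in 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol, trying two 2-minute runs at 20–30 Hz before the column. One worm is too little for a dependable integrity reading, so I'll include a 30-worm control pool, look for an RNA Quality Number of at least 8, and inspect each animal's cDNA sizes and gene-body coverage.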